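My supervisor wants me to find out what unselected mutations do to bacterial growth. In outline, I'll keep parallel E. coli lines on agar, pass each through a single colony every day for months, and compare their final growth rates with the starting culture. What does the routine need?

Above all, it needs a rule for sampling within the colony. A quick dab seems sufficient when all the cells descend from one founder. Yet in MG1655 on LB at 37 °C, months of large center picks give slower, more stress-tolerant lines than edge picks. For other strains or media, I'd control position without predicting the result.

My planned comparison wouldn't reveal this. Accumulation lines tend to fall behind their ancestor anyway, so I'd fold the effect of my picking habit into the answer without noticing.

Mixing the whole colony gives each region its numerical share. That makes sampling consistent, although simulations show that beneficial mutations are still over-represented.

I'll begin with one colony for all lines, freeze the ancestor, and archive every 50 transfers in 25% glycerol at −80 °C. Each day, at the same colony age, I'll find the colony nearest a spot marked before spreading, put all of it into PBS, mix well, and dilute and plate for the next round of single colonies.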